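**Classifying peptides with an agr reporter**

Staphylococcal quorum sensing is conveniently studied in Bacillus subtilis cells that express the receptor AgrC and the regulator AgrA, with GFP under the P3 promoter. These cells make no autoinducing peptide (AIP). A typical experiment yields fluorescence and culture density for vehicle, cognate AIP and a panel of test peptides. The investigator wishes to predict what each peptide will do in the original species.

Most people first label anything brighter than vehicle an activator. However, neither the direction nor the size of a response reliably survives a change of host. Although most peptides keep their direction, AIP-III, a native inhibitor of Staphylococcus aureus AgrC-I, produces around 70% of the cognate increase in B. subtilis.

Begin by comparing uninduced, induced and AIP-saturated induced cultures, using blank-corrected fluorescence per OD600 (F). Basal AgrA activity may leave only a twofold window. If background is high, examine an AgrA-only strain and adjust the inducer while monitoring growth and inhibition.

Next, apply known inhibitors and candidates singly, calculating (F_sample − F_vehicle)/(F_cognate − F_vehicle) and retaining negative values. Then combine every candidate with cognate AIP. One that stimulates alone yet suppresses in the mixture is a partial agonist in this reporter and possibly a native inhibitor.

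Finally, rank by dose–response curves and verify important effects in the native species, for which a whole-operon B. subtilis strain cannot substitute. Few peptides and constructs have been characterised, so pilot your own conditions.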